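An exercise physiologist would naturally assume that fluid drunk, minus urine passed, is fluid retained. But I read that concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel, and the formula credits that stool water to the body. A remainder collects everything that nobody thought to subtract. Now to my own job.

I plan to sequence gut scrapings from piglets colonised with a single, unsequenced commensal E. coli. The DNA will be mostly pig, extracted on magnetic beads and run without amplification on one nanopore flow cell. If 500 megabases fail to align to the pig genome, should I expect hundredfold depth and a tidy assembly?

My depth also comes from a subtraction, so anything overlooked will inflate it. Total reads are the drink, aligned reads the urine, and unaligned pig repeats the stool water. I suspect much less than hundredfold, with tangled contigs and perhaps false plasmids. That happens with human co-cultures, though I must check it for pig tissue.

Failing to match the host doesn't make a read bacterial. Stool can be weighed and deducted, but I need to identify the wanted reads individually. E. coli methylates adenine at Dam sites, pigs don't, and calling the mark needs no bacterial reference. I'll basecall for 6-methyladenine and start by keeping non-host reads with at least three confidently called sites, half or more methylated. Then I'll recalculate depth, assemble those reads, and compare with the unfiltered assembly.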